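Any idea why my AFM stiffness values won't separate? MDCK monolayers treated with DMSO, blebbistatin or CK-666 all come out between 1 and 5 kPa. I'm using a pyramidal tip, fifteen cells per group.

My best bet is that measurement scatter is hiding the effect. A sharp pyramid samples local structures, so 1 to 5 kPa is plausible within one untreated monolayer. Blebbistatin should usually soften it, while CK-666 may do little.

1. Probe and position are the likeliest problems. Use a 5 to 10 µm bead on a calibrated 0.03 to 0.1 N/m cantilever. Take the median of a small grid over each cell centre, which also helps if you're stuck with pyramids.

2. Fitting may add noise. Indent about 0.5 µm at a fixed 2 µm/s, inspect contact points, and match the model to the tip.

3. Fifteen cells is thin. Aim for thirty per group on each of three days, match time since confluence, avoid domes, and compare daily medians.

4. The drugs may not be acting. Both wash out, so keep them in the bath, typically at 20 to 50 µM blebbistatin or 100 µM CK-666 after 30 to 60 minutes of pretreatment. Protect blebbistatin from blue light. Branched actin can survive CK-666 in serum, so if only that drug still shows nothing, try it and its DMSO control in 0.1% serum.

The quickest test is to measure the same cells before and after 1 µM latrunculin A for 20 minutes. If they don't soften, fix the measurement. If they do, repeat that paired design with your drugs and DMSO. Should blebbistatin still show nothing, junction recoil after laser ablation measures tension more directly.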